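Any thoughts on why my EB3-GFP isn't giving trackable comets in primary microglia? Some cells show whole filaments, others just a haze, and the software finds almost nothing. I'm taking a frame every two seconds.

My best bet is too much EB3-GFP. At high levels it coats the whole microtubule, giving your filaments, and excess free protein can hide the tips in haze. Two seconds between frames can hinder tracking, but comets should still be visible in single images.

For a quick test, pick the dimmest cells you can detect, focus on a thin edge near the coverslip, and record at two frames per second for a minute. Watch the raw movie, then work through these causes.

- If only dim cells have comets, expression is the problem. Try a half, a quarter and a tenth of your DNA or RNA, or image earlier. With virus, lower the dose or use a weaker promoter such as PGK.
- If dim cells remain hazy, suspect poor contrast. Use spinning disk or TIRF with a 60x to 100x objective of NA 1.4 or higher, pixels near 100 nm and exposures of 100 to 300 ms. Check untransfected cells too, because microglial autofluorescence can pass for weak expression.
- If the image is sharp but nothing moves, the cells may be cold or light-damaged. EB3 marks growing ends, so confirm 37°C in the dish and reduce illumination.
- If you see comets that the software misses, adjust sampling and detection. Tips often grow at 0.2 to 0.5 µm per second, moving up to a micron between your current frames, so keep the interval at 0.5 to 1 second. In TrackMate, subtract background and start with a 0.5 µm spot diameter, a 0.7 µm linking distance and one-frame gap closing. Check the pixel calibration as well.

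A maximum projection of 20 to 30 frames is a handy check, because real comets become streaks, often radiating from the centrosome.

If expression stays too high or uneven and these are neonatal mouse cells in serum, try single-stranded AAV-DJ with a CBh promoter at 50,000 genomes per cell. It can give the low, even expression that tracking needs within two days. Results vary between labs, so test threefold either side and keep the lowest dose giving discrete comets.

If you still get nothing, try the construct in an easy line such as U2OS. Good comets there point to expression or cell health in your microglia, while failure points to the construct or microscope.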